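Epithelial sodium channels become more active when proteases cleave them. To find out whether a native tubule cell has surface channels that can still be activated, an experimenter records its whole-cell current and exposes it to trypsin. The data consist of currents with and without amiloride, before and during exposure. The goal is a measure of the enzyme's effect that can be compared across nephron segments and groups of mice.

Start with what the amplifier records, which is ENaC current plus background. Repeatedly removing and restoring amiloride isolates the ENaC part, ΔI, at successive times.

Three things determine ΔI after trypsin arrives at time zero. They are the cell's starting current, a fractional spontaneous gain s, and a fractional proteolytic gain p:

ΔI(t) = ΔI(−1) × [1 + s(t) + p(t)].

A simple after/before ratio thus contains both gains. In the late connecting tubule and early collecting duct, s increases with time. With 20 µg/ml trypsin, p usually reaches its maximum in 3–5 minutes and then decreases. Waiting for each trace to flatten consequently samples different amounts of both.

Holding t at +3 minutes catches p near its maximum and gives all cells equal time to drift. Separate cells of the same segment and genotype, given a mock exchange, supply the average of 1 + s(3). It follows that:

Corrected effect = [ΔI(+3)/ΔI(−1)]treated − mean [ΔI(+3)/ΔI(−1)]mock.

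The algebra requires a common time but does not select it. Three minutes has limited experimental support, so confirm it in pilot recordings.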